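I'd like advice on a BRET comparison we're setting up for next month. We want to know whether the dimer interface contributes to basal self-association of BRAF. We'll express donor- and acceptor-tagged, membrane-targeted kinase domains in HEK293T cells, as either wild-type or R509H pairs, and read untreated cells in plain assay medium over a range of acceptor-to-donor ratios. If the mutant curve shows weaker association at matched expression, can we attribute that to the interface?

Yes, that is the appropriate reading. R509H becomes awkward when the response being compared is caused by a drug. It weakens binding of representative type I inhibitors to the purified kinase domain, so a smaller drug response need not reflect lost dimers. Your cells are untreated, and inhibitor affinity therefore has no way to influence the signal.

Carry on with the titration you describe. Hold the donor construct constant, increase the acceptor construct, and run wild-type and mutant pairs on the same plates. Subtract the donor-only background, then plot net BRET against the measured ratio of acceptor fluorescence to donor luminescence.

Fit a saturation curve to each series and compare the ratios that give half-maximal BRET across independent transfections. A mutant that needs more acceptor to reach that point, or that gives only a shallow, nearly linear rise, is associating less well than the wild type.

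If you see that pattern at matched expression, conclude that the dimer interface contributes to basal self-association of the BRAF kinase domain in your assay.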